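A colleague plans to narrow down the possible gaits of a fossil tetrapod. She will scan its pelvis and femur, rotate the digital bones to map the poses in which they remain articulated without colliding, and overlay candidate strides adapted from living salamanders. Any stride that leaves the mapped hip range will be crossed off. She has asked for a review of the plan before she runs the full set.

A quick pass could cross off a workable gait because of how the poses were compared. Even a living fire salamander's walk can read about 20° beyond pooled ligament-only hip extension from other individuals. That is known for at least one animal, and it may be either real or an offset. Whether bones-only fossil ranges show anything similar is an open question, so she should inspect her own mismatches.

For each stride, she should compare endpoints and all three rotations together, then place the disputed pose directly on the fossil bones. For gaps near 20°, a second person should independently redo the pelvic registration and any X-ray alignment behind that pose and the nearest permitted one, using existing scans. A gap that disappears or falls within repeat error tells against neither gait nor range. If it remains, comparison with whole strides of living animals is worth trying before widening anything.

I recommend running the set with these borderline gaits retained as unconfirmed. She should eliminate only those with confirmed interpenetration, disarticulation or a far larger gap.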